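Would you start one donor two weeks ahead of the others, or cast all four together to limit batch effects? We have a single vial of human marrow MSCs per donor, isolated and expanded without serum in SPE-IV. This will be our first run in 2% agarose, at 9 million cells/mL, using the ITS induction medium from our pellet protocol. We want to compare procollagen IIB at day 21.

Casting everything together stakes all your material on a recipe working outside the format it was designed for. What cells require from a medium depends partly on how they are housed, and an aggregate may supply something, such as contact or anchorage, that nobody had to put in the bottle.

Your MSCs will go from being tightly packed to sitting alone in an inert gel. If the medium falls short there, you could use up all four vials and come away thinking that you had four poor donors.

Send one donor ahead, reserving the same reagent lots for the rest. Marrow MSCs expanded without serum can die in agarose on ITS medium, although their pellets thrive on it and embedded chondrocytes survive. The practical fix is to retain 5% SPE-IV for the entire induction, which protects viability and lets differentiation proceed. Change this medium daily for three days and every two to four days thereafter. The dose has not been optimised, so leave it out of a few disks and compare live/dead staining in whole gels around day 10. If the supplemented disks look healthy, start the other donors on that same mixture.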